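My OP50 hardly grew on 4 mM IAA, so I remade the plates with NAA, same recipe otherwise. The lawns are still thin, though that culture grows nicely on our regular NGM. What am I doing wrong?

Probably nothing beyond asking OP50 to grow on 4 mM auxin from an ethanol stock. Both IAA and NAA can thin lawns that way, so swapping them needn't help, and your regular NGM shows the culture is fine. Lawns tend to grow better on the water-dissolved potassium salt, K-NAA, though it's unclear whether the ethanol, the acid form or both are to blame.

I'd make these changes, in this order:

1. Seed bacteria that don't need to grow. Pellet a fresh overnight culture, resuspend it in a tenth of the volume, and put 100 to 200 µl on each 6 cm plate. Let the plates dry for a day or two at room temperature in the dark. This should also rescue the ones you've already poured.

2. Try K-NAA in the next batch. Make a 250 mM stock in water and add 16 ml per liter for 4 mM. It can give different phenotypes from IAA and neither is consistently better, so pilot both on yours, with solvent and untagged controls, especially before trusting a weak or negative result.

3. Lower the dose. Many targets deplete well at 1 mM or less, where lawns grow much better. Compare 0.1, 0.5, 1 and 4 mM, and use the lowest that gives full depletion by fluorescence or western blot.

4. Check the solvent and match it in your controls. A 400 mM stock in ethanol leaves 1% in the plate, while a 100 mM stock leaves 4%, enough to slow growth by itself. If you dissolved the auxin in NaOH, check that the agar is still near pH 6.

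To tell the causes apart, split one batch of NGM into plain, solvent-only, 1 mM and 4 mM NAA plates, plus 4 mM K-NAA with and without matched ethanol, adding the supplements at about 55°C. Seed them from the same unconcentrated culture and look after two days. Thin lawns only on NAA point to the acid form, on all 4 mM plates to the dose, and wherever there's ethanol to the vehicle. If even the plain plates are poor, compare your recipe with the regular NGM, particularly the peptone.

If your target needs 4 mM and neither K-NAA nor concentrated food is enough, move to TIR1(F79G) with 1 to 5 µM 5-Ph-IAA. You'd need to cross in that TIR1, but your existing degron tag should work.

Whichever you choose, seed the controls with the same concentrate, since unequal food can change growth and pass for a depletion phenotype.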